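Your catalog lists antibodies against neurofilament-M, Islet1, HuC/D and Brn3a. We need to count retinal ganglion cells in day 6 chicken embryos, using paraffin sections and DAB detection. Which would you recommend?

I'd recommend Brn3a. Within the retina it is specific to ganglion cells, and its nuclear signal gives separate, easily counted profiles with DAB. It misses the youngest cells and some subtypes, so report your counts as Brn3a-positive ganglion cells. Before ordering, check the datasheet for chicken reactivity and paraffin use.

The others suit different purposes:

- Islet1 is the best fallback, or a good companion on adjacent sections. It is also nuclear and catches more young ganglion cells, but at day 6 it includes a few horizontal precursors and the first cholinergic amacrine cells. Both can lie beside ganglion cells, so exclude them by double staining for Prox1 and choline acetyltransferase, respectively, or cross-check with Brn3a, which is easier with DAB.
- HuC/D mostly marks ganglion cells at this age, but needs the same checks, and crowded cell bodies are hard to separate.
- Neurofilament-M is best for showing axons. It is poor for counting because fibers obscure the cell bodies and precursors of every chick retinal neuron class express it transiently.

As a starting protocol, fix heads in 4% paraformaldehyde for four hours to overnight at 4 °C and cut at 5 to 7 µm. Retrieve in 10 mM citrate, pH 6, for 20 minutes at about 95 °C, quench in 3% hydrogen peroxide for 10 minutes, and block in 5% normal serum. Try the primary at 1:100, 1:250 and 1:500 overnight at 4 °C, then use an HRP polymer secondary to avoid endogenous biotin. If staining is weak, try Tris-EDTA at pH 9 before changing antibodies.

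Include a slide without primary and, if possible, a day 8 or 9 retina as a positive control. Keep DAB timing constant and the hematoxylin light so that faint nuclei stay visible.

At day 6, expect positive nuclei along the vitreal side of the central retina and few in the periphery, where differentiation lags. That gradient can outweigh a treatment effect, so match embryos by stage and count four to six spaced sections per eye at a fixed distance from the optic nerve head, averaging to one value per embryo.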